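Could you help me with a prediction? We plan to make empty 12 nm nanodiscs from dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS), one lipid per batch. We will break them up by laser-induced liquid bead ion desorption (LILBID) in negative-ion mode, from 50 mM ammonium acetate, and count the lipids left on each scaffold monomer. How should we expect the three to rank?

Your samples differ at one end of the molecule only, so first ask whether that end is what the partner holds. Salt bridges and hydrogen bonds do strengthen when water is removed, but a group that could bond strongly will probably add little if it sits away from the contact.

Here you are changing the headgroup, while the scaffold mainly touches the tails, which are identical in all three batches. That explanation is untested, but the behaviour is known. Ranking PS and PG above PC would overestimate their retention, and you might then discard good preparations for failing to show the difference.

Expect a tie, at roughly twenty lipids per monomer, although the absolute figure may vary with the instrument. Anionic or hydrogen-bonding headgroups leave no extra lipid on the scaffold. Counts do fall with smaller discs or with short saturated PG, whereas PC stays high even with short chains.

Check each batch by size exclusion, raise the laser energy until monomers with resolved adducts appear, and hold it there. On a mass scale, subtract the bare scaffold's width at half maximum from the lipid-bearing monomer's, and divide by the lipid mass. Call differences of one or two lipids ties unless replicates separate them.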